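About 22 residues, mostly charged, make up a 3xFLAG tag, which is a lot for a small secreted fungal protein. I read that it can inactivate one such protein while sparing a functionally interchangeable relative tagged at the same spot. The reason is unknown, and the inactive fusion still travels to the right place.

Then there are probes that crosslink a small molecule to its RNA targets. With a retrieval tag already installed, they can collect so much irrelevant RNA that the target disappears from the analysis, probably through weak binding by the tag or linker. Both readings warn me against predicting a decorated molecule from its near twin.

I have just such a forecast to make.

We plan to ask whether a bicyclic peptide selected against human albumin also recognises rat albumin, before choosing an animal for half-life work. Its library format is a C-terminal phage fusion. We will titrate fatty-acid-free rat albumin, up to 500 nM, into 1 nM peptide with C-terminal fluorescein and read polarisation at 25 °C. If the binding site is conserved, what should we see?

I want to say a saturating curve, but I'd be predicting the dye conjugate from the phage fusion, much as one fungal protein gets predicted from the other. The dye might add binding, as the RNA tag seems to, particularly with albumin. Or it might destroy function, giving a nearly flat line that I'd misread as a species difference. Postponing attachment rescues the RNA probe, but polarisation needs the dye present during binding.

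So I can't promise a curve even with a conserved site. An end that coped with phage may not cope with fluorescein: such a bicycle can measure micromolar when C-labelled, yet nanomolar when N-labelled or unlabelled. Our titration would largely miss micromolar binding.

I'll add the N-labelled form, run both conjugates against both albumins, and measure unlabelled peptide on each by surface plasmon resonance. We'll rule out the rat only if the unlabelled peptide binds its albumin weakly.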